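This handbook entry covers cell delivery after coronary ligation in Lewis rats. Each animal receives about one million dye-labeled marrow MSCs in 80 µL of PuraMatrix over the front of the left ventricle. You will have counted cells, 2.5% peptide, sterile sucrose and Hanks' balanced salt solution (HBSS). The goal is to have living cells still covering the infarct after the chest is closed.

1. **Keep base out of the peptide.** Although correcting its acidity seems kind to cells, NaOH forms dense aggregates and increases death within minutes. Sonicating a neutralized batch recovers viability, but nearly all of it is lost from the heart within an hour, so discard such batches. A cohesive coat probably has to finish forming on the tissue.

2. Sonicate the untreated stock. This lowers its viscosity for pipetting.

3. Measure out enough for 0.8–1.0% final peptide. Multiply final volume by target concentration and divide by stock concentration: 80 × 0.8 ÷ 2.5 is about 26 µL. Thinner gels grip poorly, and 1.2% or above quickly damages cells. Do not substitute 1% stock, which cannot reach the range by equal mixing.

4. Add 14 µL of 29% sucrose. This gives 40 µL at roughly 10% sucrose, providing osmotic support without triggering gelation.

5. Resuspend the cells in a separate 40 µL of HBSS. Its salt will start the gel, so keep the tubes apart for now.

6. Combine them gently once the heart is exposed. Expect pH 4–5 and leave it there, since survival stays close to that in saline for an hour. The mixture can be pipetted for at least twenty minutes.

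7. Lay it over the infarct one drop at a time so that it sets in position. Body fluids presumably neutralize it afterward.

8. Qualify new cells before treating a cohort. Try several peptide concentrations, comparing dead-cell staining with saline at 10 and 60 minutes. Stand a slide bearing 20 µL upright for five minutes, and reject anything that runs.

9. Confirm that labeled cells remain after an hour in the closed chest. Material can pass on glass and fail here. Expect most cells to stay, but remember that donor DNA alone does not show they are alive.

Evidence on neutralization is limited, so do not skip these checks. Validate acid-sensitive cells, holds beyond an hour, other peptides and other organs separately.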